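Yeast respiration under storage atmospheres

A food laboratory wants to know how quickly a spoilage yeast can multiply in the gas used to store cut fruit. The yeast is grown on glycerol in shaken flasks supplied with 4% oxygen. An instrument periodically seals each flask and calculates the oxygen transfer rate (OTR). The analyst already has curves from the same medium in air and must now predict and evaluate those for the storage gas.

Changing the gas alters the curve's shape as well as its height. In air, exponential growth usually meets the transfer ceiling abruptly. At 4% oxygen, the analyst should anticipate a shoulder lasting hours.

Transfer is proportional to the gap between saturation and actual dissolved oxygen. Saturation depends on headspace oxygen, which in a lean gas can fall appreciably during each measurement and as respiration builds. The ceiling thus sinks while the culture approaches it.

To predict the curve, multiply the transfer-limited plateau in air by 4/21, keeping fill and shaking unchanged. Draw a slow approach to slightly below this value. To evaluate the run, plot ln(OTR) against time and take the slope of the linear portion alone. Fitting all the way to the plateau would make the yeast seem slower than it is.

Support for this pattern comes from limited work on bacteria, and cellular oxygen affinity may contribute too. Inspect the raw headspace signal for depletion, and confirm transfer limitation by checking that larger fills bend earlier and plateau lower.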